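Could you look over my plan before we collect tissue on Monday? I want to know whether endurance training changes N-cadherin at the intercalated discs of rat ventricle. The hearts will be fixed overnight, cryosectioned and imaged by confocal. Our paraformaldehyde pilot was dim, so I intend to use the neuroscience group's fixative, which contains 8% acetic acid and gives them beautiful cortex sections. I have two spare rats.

Going straight ahead could make healthy discs look depleted and fibers look wasted. In mouse heart, even under 1% acetic acid can cut N-cadherin contrast severalfold, and strongly acidified glyoxal shrinks the muscle. Start with plain 3% glyoxal: 7.5 mL of 40% stock in 92.5 mL PBS, without acid or ethanol. Perfuse with PBS, then fixative, and immerse overnight at 4°C. The evidence is thin and comes from mice, so first immersion-fix pieces of your spare hearts in plain glyoxal, acidified glyoxal, and brief and overnight paraformaldehyde. Compare disc intensity divided by neighboring background.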